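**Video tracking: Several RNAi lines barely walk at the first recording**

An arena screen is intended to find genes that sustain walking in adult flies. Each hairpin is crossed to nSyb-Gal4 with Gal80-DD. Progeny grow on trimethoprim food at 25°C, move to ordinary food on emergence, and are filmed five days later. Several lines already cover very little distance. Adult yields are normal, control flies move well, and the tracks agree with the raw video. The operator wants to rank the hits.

**Likely cause.** The hairpins may have been active during development. At 25°C, trimethoprim-stabilized Gal80-DD suppresses nSyb-Gal4 incompletely, and an impaired fly can still leave its pupal case. Ranking these lines now could confuse genes that build the nervous system with genes that maintain it.

**Remedy.** Repeat the crosses with the drug at 18°C. Temperature is the essential change, although cooling without the drug also leaves activity.

1. Bring molten food to 50°C and vortex in solid trimethoprim at 0.29 g/L, giving 1 mM. Keep it covered at 4°C and use it within seven days.
2. Start candidate and control-RNAi crosses on it at 18°C. Leave the offspring there until they eclose, about three weeks later.
3. Collect adults as they emerge and house them on plain food at 25°C.
4. Record walking and climbing on the first day and every week thereafter. Use five or more groups of 10–15 males for each genotype.
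5. Choose a cellular defect caused by each candidate hairpin. Score it in larvae grown with and without drug at each temperature, then in day-old and aged adults.
6. Immunostain a reporter on days 1 and 7 to establish that expression turns on.

**Interpretation.** Prioritize lines that begin like controls and then deteriorate. Flag any with first-day motor deficits or marked early cellular defects as possibly developmental. Do not clear a line because its reporter is dark, as RNAi can do harm below the reporter's detection limit. Whole-head qPCR is also unreliable here because other tissues mask neuronal transcript loss.

**Cautions.** Experience with this remedy covers very few genotypes, so validate each hit and expect that slight leak may remain. The temperature change can complicate circadian or thermal readouts, and the antibiotic can affect microbiome or immune measurements.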